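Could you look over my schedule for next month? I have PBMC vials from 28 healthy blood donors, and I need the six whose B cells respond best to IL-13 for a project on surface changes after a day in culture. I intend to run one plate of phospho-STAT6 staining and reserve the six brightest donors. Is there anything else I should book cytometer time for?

A bright phospho-STAT6 stain arises within minutes of IL-13 engaging its receptor, so it records that signaling has started. Surface changes require gene expression afterward, and that doesn't always follow. In engineered B-cell lines, a natural truncated IL-13Rα1 isoform lowers CD23 while leaving early phosphorylation similar. The occasional donor also shows high phospho-STAT6 without CD23 induction, though donor evidence is sparse and the isoform is only one candidate cause. Your plate could put such a person in the top six.

So book a second session. Negatively select B cells and give each donor an untreated well and a well with 20 ng/mL IL-13. Sample for phospho-STAT6 at 30 minutes, then stain the remainder a day later for viability, CD19 and CD23. Among live B cells, subtract the untreated well's CD23-positive percentage from the treated well's, both read that day.

Graph this difference against phospho-STAT6 for all 28, since a subset could miss an uncommon mismatch, and repeat any that conflict. If the measures agree, keep your brightest six. If a conflict holds up in viable cells, reserve the six with the greatest CD23 gain.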